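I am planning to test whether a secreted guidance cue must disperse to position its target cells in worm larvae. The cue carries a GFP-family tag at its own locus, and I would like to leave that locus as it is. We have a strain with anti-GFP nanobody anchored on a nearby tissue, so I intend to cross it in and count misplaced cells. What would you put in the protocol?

Final cell positions arise from a chain of events: the source releases ligand, nearby tissue removes some, and the targets respond to what remains. Normal positions can therefore mean failed capture, sufficient leftover ligand, or no need for dispersal. Counting cannot separate these.

Begin by imaging your trap tissue for ligand. A compatible tag is no guarantee, since a nanobody trap that holds Wnt can miss EGL-17::YPET for unknown reasons. If yours collects nothing, or your cue is EGL-17, build a receptor sink.

1. Identify the receptor isoform that binds the cue. For EGL-17, this is EGL-15(5A) rather than 5B.
2. Express it, with a separately translated membrane marker, in nearby tissue that normally accumulates no ligand. Body wall muscle suits EGL-17.
3. Integrate a single copy at a safe harbour with Cas9 and a self-excising cassette, then cross in the tagged cue and a target membrane marker.
4. Require spinning disk evidence that ligand gathers on that tissue only in sink animals. Remove gut autofluorescence by subtracting a background image excited at 445 nm and collected near 642 nm. This check matters for every new ligand or tag.
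5. Score positions once migration should be complete, staging by gonad or vulval development. With EGL-17, only about half the sex myoblasts go astray.
6. Test depletion by quantifying ligand inside target outlines in z-projections. Restrict both groups to correctly positioned cells, so that distance from the source cannot explain a difference, and apply a Mann–Whitney test at matched stages.
7. Examine the sink tissue for abnormalities, as the receptor could signal or bind other ligands.

A sink leaves some cue available and is unsuitable for cues passed only through cell contacts. Larval findings also need separate assessment in adults. If you later accept a locus edit, tethering the cue to the membrane is the way to abolish dispersal.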